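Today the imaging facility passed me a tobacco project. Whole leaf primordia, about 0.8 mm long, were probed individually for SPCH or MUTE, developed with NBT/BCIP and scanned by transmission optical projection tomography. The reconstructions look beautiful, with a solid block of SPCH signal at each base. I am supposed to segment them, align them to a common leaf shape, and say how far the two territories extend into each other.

The contrast in these volumes still comes from NBT/BCIP precipitate. Tomography cannot recover a stray SPCH cell that never stained, so my segmentation could cut the territory short and shrink the intersection.

I will request new samples, still one probe apiece, developed with fluorescent tyramide and left for two days in ClearSee with 1% Calcofluor White. Then I will locate positive epidermal cells in base-to-tip confocal stacks, judged against sense controls, and align those coordinates. Such losses are not well documented, so overlaying both maps will tell me whether tobacco is affected.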